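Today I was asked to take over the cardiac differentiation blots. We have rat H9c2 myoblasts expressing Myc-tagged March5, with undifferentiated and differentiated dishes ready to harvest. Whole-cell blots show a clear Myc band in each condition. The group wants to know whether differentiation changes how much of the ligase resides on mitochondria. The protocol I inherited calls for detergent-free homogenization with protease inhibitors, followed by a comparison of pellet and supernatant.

This comparison only works if March5 stays put once I break the cells, and I cannot assume that. Even with four membrane spans, the tagged protein can come off mitochondria in substantial amounts during preparation. I would then underestimate the mitochondrial share, and unequal losses could pass for an effect of differentiation.

My main change will be to the buffer. The ATPase p97/VCP may go on extracting March5 in the homogenate, regardless of protease inhibitors, so I will add its inhibitor NMS-873 at a starting concentration of 10 µM. I will keep it out of the culture medium, where it could block real relocation. Each condition also gets a matched sample homogenized with vehicle, and I will handle everything quickly on ice.

After clearing nuclei, I will collect a mitochondria-rich pellet at 3,000 × g. Spinning the remaining liquid at 100,000 × g will give me a peroxisome-rich pellet and a final supernatant. I will load these and the input at equal cell equivalents and probe for Myc, TOM20, PMP70 and LDH. Some peroxisomal PMP70 belongs in the first pellet, but the second should have hardly any TOM20.

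Calling the Myc signals P1, P2 and S, I will check that their sum matches the input. The released share is S/(P1 + P2 + S). Separately, the peroxisome-rich share is P2/(P1 + P2).

If NMS-873 reduces the released share, loss in the tube is likely. Otherwise, I will try a range of doses and see whether release increases with standing time. Tidy markers will not settle it, because TOM20 can remain while March5 leaves.

The evidence is thin. The mechanism and the drug's benefit apart from the spins are unproven, and I need to test whether rat cells show the loss at all. I will image intact cells in both conditions before reporting a shift.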